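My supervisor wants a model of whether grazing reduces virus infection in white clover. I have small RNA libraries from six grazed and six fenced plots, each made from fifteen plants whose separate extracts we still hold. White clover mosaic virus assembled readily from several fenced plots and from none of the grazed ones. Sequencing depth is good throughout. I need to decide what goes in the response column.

I can't enter zeros for the grazed plots. Viral small RNA output varies with host silencing, so a deep library can look blank with most of its plants infected. The fenced plots' abundant reads set no detection limit elsewhere, and I could mistake a difference in silencing for protection by grazing.

I'll run controlled RT-PCR on all twelve pools, then on every plant in those that amplify, blank libraries included. Infected plants out of plants tested becomes my binomial response, with plots as replicates. The model waits for those counts.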